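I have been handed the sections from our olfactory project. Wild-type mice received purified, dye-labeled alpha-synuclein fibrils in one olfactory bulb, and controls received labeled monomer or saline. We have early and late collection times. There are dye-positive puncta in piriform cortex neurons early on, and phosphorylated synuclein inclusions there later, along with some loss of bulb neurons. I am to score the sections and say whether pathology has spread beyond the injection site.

A hasty count can mistake delivery of a gene for movement of a protein, so let me check whether that could happen here. It happens when an adeno-associated viral vector expresses something that kills the projection. Dying terminals may release particles that transduce the target neurons, which then make the protein themselves. A harmless reporter vector misses this because its axons stay intact.

We do have neuron loss, but these animals received purified protein. There is no vector to escape, so a reporter co-injection or a search for vector genomes would answer nothing. I can score this in the usual way.

I will code the slides, choose matched levels of piriform cortex, and set thresholds on the saline sections. Then I will count neurons with internal dye and neurons with inclusions separately, using confocal stacks. Each mouse gives one value per measure, and I will compare fibrils with monomer at each time. If inclusions accumulate downstream in the fibril group, I will report that pathology has spread.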